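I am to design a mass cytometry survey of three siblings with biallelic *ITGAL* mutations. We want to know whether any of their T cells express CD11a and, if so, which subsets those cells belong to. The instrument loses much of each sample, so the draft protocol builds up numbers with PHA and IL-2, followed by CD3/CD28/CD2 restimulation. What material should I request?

I need uncultured PBMCs, even though that means fewer events. Lines made by the draft protocol show no detectable surface LFA-1, including lines from people who carry spontaneous revertants. Switching from fluorophores to metal tags won't change what is in the tube, so I could wrongly call all three siblings negative.

Deficient T cells multiply normally with CD3/CD28. Revertant memory cells seem not to with either that stimulus or PHA, though this rests on informal observation.

Revertants, if present, may be only 1–3% of PBMCs. Acquiring 200,000 live cells would then give me a few thousand to examine, which is enough to place them in the major subsets. My panel needs CD11a, CD3, CD4, CD8, the γδ receptor, CD45RA and CCR7, and I expect any revertants to fall among memory T cells.

Because the instrument destroys its sample, I also need a second aliquot for fluorescence sorting and direct *ITGAL* sequencing of any positive population. I'll request two uncultured vials per sibling and delete the expansion step.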